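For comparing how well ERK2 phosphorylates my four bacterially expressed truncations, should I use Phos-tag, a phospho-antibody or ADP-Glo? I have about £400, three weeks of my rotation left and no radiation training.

I'd use Phos-tag. It shows the fraction of each truncation that is phosphorylated, needs no knowledge of the sites, and should fit your budget if the lab already has active ERK2. Order the acrylamide reagent today.

Start with 8 to 10% gels containing 25 to 50 µM Phos-tag and twice that concentration of MnCl2. Incubate each substrate at 5 µM with 10 to 20 nM active ERK2, 0.5 mM ATP and 10 mM MgCl2 at 30 °C. Stop samples in SDS buffer at 0, 5, 15, 30 and 60 minutes, load about 1 µg and stain with Coomassie. Keep EDTA out of the samples and avoid prestained ladders, as both distort bands.

Compare early loss of the unshifted band as a fraction of each lane, because shift size varies between constructs. Include a no-kinase control from the same prep of each truncation and count only the change from that lane, since proteins can come out of E. coli already carrying some phosphate. Optimise in week one and then run three repeats. Check whether any truncation removes an ERK docking motif, which can slow phosphorylation even when the sites remain.

A phospho-antibody is better if you have a validated one for a site shared by all four. ADP-Glo is better for kinetic constants, but it also detects contaminating bacterial ATPases. If the bands won't separate by the end of week one, ask your core about intact mass measurements.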